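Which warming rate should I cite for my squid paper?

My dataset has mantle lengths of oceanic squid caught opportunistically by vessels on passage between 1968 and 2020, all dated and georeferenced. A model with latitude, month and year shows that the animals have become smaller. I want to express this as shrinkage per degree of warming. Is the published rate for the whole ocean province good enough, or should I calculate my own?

Calculate two rates, because your catch locations may not even share the sign of the province's trend. Vessels that gradually move east or west can cross temperature differences greater than fifty years of warming, and latitude and month terms leave that in.

Download one monthly temperature grid. Make dataset A from the cells and months with catches, binned and weighted like your lengths. Make dataset B from the entire province in all months. Fit this to each:

`temperature ~ factor(month) + centered_latitude + year`

The comparison that matters is between the year coefficients and their intervals. Matching seasonal cycles won't settle it, and consistently colder sites can still have the right trend.

If the coefficients differ, try splitting A into each cell's long-term monthly mean and the remaining anomaly, and refit both. Any trend in the first comes from sampling, while the second estimates local warming. Treat this as a suggested diagnostic, since the causes of such mismatches aren't firmly established.

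If disagreement persists, skip the per-degree figure and report shrinkage at the catch locations. Later vessels may have met different squid populations.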